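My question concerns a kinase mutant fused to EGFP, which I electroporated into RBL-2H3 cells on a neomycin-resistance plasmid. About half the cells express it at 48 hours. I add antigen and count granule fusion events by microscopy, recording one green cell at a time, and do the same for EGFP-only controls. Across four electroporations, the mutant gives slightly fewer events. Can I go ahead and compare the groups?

Yes, you can compare them as they are. Untransfected cells shrink an effect when their secretion is pooled with everything else in a well, and that is when a day of G418 before the assay helps. You recorded only green cells, so their untransfected neighbors contribute no events, and selection would cost cells needlessly.

Calculate events per cell per minute, using the same recording window and brightness criteria for both groups. Average within each electroporation, then report the mean of the four paired differences with its confidence interval.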